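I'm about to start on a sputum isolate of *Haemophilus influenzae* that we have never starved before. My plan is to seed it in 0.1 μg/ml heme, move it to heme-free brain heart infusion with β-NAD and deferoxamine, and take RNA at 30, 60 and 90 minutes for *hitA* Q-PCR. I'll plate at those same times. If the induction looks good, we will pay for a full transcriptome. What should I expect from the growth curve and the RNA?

Run a 2 μg/ml heme seed alongside your usual one, and keep plating after the last RNA sample. Your isolate may do well on 0.1 μg/ml. Some strains, however, look normal for about 90 minutes and then decline, sometimes by only about a third over the next hour. Their RNA yields are already too erratic for Q-PCR at the peak, and your schedule would stop before the counts warned you. Evidence on timing is thin, so don't assume the earlier samples are safe.

In those strains, 2 μg/ml preserves viability and gives consistent transcripts, with iron and heme regulation still evident. Here is how to find out which seed yours needs.

1. Start three independent seeds at each heme level in brain heart infusion with 10 μg/ml β-NAD. Grow them for two hours at 37°C.

2. Wash them once in phosphate-buffered saline with 0.1% gelatin.

3. Inoculate about 2 × 10⁷ CFU/ml into the same broth with β-NAD and 150 μM deferoxamine, leaving out heme. Set up an iron- and heme-replete control from each seed.

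4. Plate every 30 minutes through 150 minutes, which takes you more than the necessary 40 minutes past your last harvest.

5. At all three harvests, add a known amount of spike-in RNA at lysis. Measure yield, spike-in recovery, and *hitA* normalized to *gyrA*, against the control.

6. Look at recovery first. If it varies, repair the extraction or use more cells before comparing seeds.

If the low seed gives consistent RNA and clear induction, keep it even if counts dip later, because extra heme may soften starvation and reduce the number of responsive genes. If it doesn't, use 2 μg/ml. Should that also fail despite good recovery, try more seed heme or a shorter starvation. Order the transcriptome only once one condition gives agreement across all three cultures.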